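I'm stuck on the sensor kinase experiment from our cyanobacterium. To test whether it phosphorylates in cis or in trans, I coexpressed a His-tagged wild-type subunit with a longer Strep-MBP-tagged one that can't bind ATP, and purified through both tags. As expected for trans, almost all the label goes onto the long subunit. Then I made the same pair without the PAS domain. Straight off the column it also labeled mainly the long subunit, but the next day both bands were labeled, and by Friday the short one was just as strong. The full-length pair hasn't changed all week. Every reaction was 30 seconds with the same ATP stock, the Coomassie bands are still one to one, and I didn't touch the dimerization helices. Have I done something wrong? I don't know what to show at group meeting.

I doubt you've done anything wrong. PAS domains often stabilize dimers, so your truncated subunits are probably swapping partners. That creates wild-type homodimers, which label the short subunit in trans. Complete shuffling gives a 1:2:1 mixture with equal labeling and unchanged Coomassie bands, just as you saw on Friday.

To confirm it, pass the aged sample over Strep-Tactin alongside the full-length pair. Only the deletion should lose much short subunit into the flow-through, and its immediately assayed eluate should again label mainly the long band. From now on, assay straight off the column.

At group meeting, show both fresh results as evidence for trans phosphorylation, followed by the time course as a hint that the PAS domain holds the dimer together.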